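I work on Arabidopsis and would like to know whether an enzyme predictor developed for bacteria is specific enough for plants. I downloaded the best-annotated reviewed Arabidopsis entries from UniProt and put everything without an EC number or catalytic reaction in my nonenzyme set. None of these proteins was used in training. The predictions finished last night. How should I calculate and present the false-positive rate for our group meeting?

The standard calculation divides flagged negatives by all negatives, but your denominator probably contains enzymes. A thorough entry can leave both of those fields blank and still describe catalysis elsewhere. For microbial sets, allow for roughly one negative in twenty to one in six having such evidence. That guide is thinly supported and may not transfer to plants, so count your own.

Set the predictions aside and retrieve each negative's latest name, family, Gene Ontology terms and cautions. Deal first with pseudoenzymes, noncatalytic subunits and inhibitors, since a pectin methylesterase inhibitor would fool a keyword search. Then separate explicit catalytic annotations, enzyme-like names or families, established noncatalytic roles without catalytic evidence, and unresolved cases.

Show one row per group, giving its count, average probability and percentage flagged. If the first two rows attract disproportionate calls, labeling probably contributes to the apparent error. Judge specificity from the third row, then from the third and fourth combined, because obvious nonenzymes such as storage proteins may be easy. Present the overall percentage as calls among proteins without enzyme annotation.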